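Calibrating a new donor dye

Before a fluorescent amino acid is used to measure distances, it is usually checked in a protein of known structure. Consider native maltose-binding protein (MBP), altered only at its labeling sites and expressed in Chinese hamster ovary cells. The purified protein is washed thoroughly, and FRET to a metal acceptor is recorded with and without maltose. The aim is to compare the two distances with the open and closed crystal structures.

Sugar-free buffer does not guarantee an empty protein. MBP from mammalian cells can arrive closed, apparently holding a host ligand that survives washing and ion exchange. Maltose's micromolar affinity says little about how that other ligand leaves. Both readings would then describe the closed form, putting the supposed open distance about 8 Å too short for a typical cross-cleft pair.

The remedy is to weaken the pocket with W340A. Because this raises the maltose Kd to about 280 µM, closure requires more sugar. Occupancy equals [L]/(Kd + [L]), so use 10 mM (97%) instead of 1 mM (78%), and confirm the plateau by titration.

Label one pair across the cleft and another behind the hinge. In each state, measure donor fluorescence with and without acceptor, correcting with a construct that lacks the acceptor site. Assign the open structure only when the pairs respond saturably, in opposite directions, by roughly the predicted amounts.

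The evidence for carryover is limited and comes from HEK293T cells, so apply this test to any new host.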